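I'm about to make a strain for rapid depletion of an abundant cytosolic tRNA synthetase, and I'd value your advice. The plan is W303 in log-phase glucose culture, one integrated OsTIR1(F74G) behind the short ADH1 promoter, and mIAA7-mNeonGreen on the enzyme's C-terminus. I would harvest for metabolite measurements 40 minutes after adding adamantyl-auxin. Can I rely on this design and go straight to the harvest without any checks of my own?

Use the single-copy, shortened ADH1 construct as planned, and induce with 0.5 µM adamantyl-auxin. You can rely on that promoter choice without building a stronger version. For abundant, C-terminally tagged proteins under your growth conditions, ADH1 already makes the receptor non-limiting. TDH3 depletes no better, can increase degradation before induction, and leaves a larger fraction of some targets.

Your harvest time does need one quick measurement. This setup removes about 90% of Vph1 or Sec63 in 30 minutes, but other proteins can be slower or plateau, and some basal loss remains.

Read fluorescence at 0, 30, 40, 60 and 120 minutes, alongside the tagged strain without receptor. Subtract the background of untagged cells and divide by the corrected no-receptor signal. The first value tells you how much enzyme your untreated control retains, and the later ones show how much survives induction.

If enough is gone at 40 minutes, harvest then. Otherwise, keep ADH1 and choose your harvest time from that curve.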